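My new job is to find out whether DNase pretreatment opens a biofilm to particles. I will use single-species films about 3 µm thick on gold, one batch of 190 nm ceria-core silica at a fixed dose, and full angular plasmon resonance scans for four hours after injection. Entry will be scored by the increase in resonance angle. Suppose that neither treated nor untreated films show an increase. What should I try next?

I would be asking one number to report on a probe while the material around that probe is free to shift. If the two push the number in opposite directions, a missing rise says little about whether the probe arrived.

Here the plasmon sees just the lowest 300–400 nm. Particles add optical density there, and a slackening matrix takes it away. Even without enzyme, the angle can go down for some eight hours whether particles get through or not, probably because of that slackening. DNase might add to it. Reaching for more enzyme could therefore mean abandoning a dose that already works. I can't count on the waveguide feature to decide, either, since in so thin a film it may be barely visible and then fade altogether.

My next move would be to reopen the raw scans and fit the reflectivity at the bottom of each dip, the better early sign of penetration. I must keep those scans free of individual rescaling. For each pretreatment I'll plot the change since injection and subtract a matching particle-free control, looking for a sustained rise that is larger or faster after DNase than replicate scatter allows. In any repeats I'll let both signals settle after the enzyme, then inject and record for 24–48 hours to see whether the angle eventually passes baseline. Since a restructured film can raise reflectivity too, I'll locate the particles by confocal imaging before crediting the enzyme.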